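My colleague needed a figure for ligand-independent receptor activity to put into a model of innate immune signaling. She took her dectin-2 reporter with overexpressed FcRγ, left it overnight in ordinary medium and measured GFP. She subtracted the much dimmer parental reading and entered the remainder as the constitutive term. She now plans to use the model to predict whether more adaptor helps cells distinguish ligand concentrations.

That term is probably too large, because sensitized dectin-2 can respond to the culture's own glycans. Before fitting, she should grow cells for about 48 hours in 25 mM mannose, with 25 mM galactose as the nonbinding control, then read GFP after a 16-hour mock stimulation. A drop confined to mannose supports moving that activity into an endogenous ligand term. Even the remainder may include incomplete blocking or old GFP. Her prediction also needs single-cell distributions, since extra adaptor can lower the EC50 while making doses harder to distinguish.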